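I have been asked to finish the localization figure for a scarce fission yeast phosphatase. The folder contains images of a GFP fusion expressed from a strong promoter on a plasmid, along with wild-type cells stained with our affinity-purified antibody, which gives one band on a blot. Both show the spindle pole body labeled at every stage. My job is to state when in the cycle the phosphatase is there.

Before I write "always," could both images mislead me? Excess fusion could occupy the pole when the native protein would not. The antibody could also recognize a permanent coiled-coil component of similar size, hidden in that one band. That second possibility is unproven, but both errors would look like permanence, so the agreement validates neither result.

I need movies of the endogenous protein. I will insert mNeonGreen before the stop codon, keep the native promoter, confirm by PCR and add red tubulin. If it is dim, I will use two linked copies with different codons, since raising expression would bring back my original problem.

I will film gently from before mitosis, taking the loss of interphase microtubules as zero. With anaphase onset at A and cytokinesis at C, each arrival or departure time t becomes t/A before anaphase and (t−A)/(C−A) afterward.

I should also compare growth and mitotic duration with the parent, and stain deleted or depleted cells. Stages without signal will be labeled "not detectable." Until then, the timing stays open.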